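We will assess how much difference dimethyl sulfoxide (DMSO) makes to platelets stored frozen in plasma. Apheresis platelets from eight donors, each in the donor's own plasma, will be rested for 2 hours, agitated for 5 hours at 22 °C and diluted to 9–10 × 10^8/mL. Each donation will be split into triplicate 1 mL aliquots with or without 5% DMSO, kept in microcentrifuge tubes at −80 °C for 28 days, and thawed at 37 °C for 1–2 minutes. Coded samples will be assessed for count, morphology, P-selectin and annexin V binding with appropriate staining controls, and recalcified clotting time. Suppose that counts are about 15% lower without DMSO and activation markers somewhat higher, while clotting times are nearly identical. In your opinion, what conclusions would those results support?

DMSO enters platelets and limits the ice formation and osmotic stress that damage their membranes during freezing. Without it, many platelets become leaky or shed fragments, yet their remnants can still be counted as platelets. Damaged membranes also expose phosphatidylserine, the surface on which coagulation enzymes assemble. A recalcified clotting time depends mainly on that surface and on plasma clotting factors, and it does not require living platelets.

Both arms here contain the same donor's plasma, whose factors keep well at −80 °C, and a high concentration of platelet membrane. Even with DMSO, freezing exposes considerable phosphatidylserine. Both arms should therefore have ample procoagulant surface, and nearly identical clotting times would be expected even if almost all the unprotected platelets were dead.

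The paired, coded results would support the conclusion that DMSO improves count recovery and reduces activation or damage markers after 28 days, provided the differences are consistent across the eight donors. They would also show that both preparations support plasma clotting.

They would not show that DMSO makes little difference to platelet function, or that it can be omitted. The 15% gap in count could greatly understate the gap in viable cells. To measure that, add a membrane integrity test such as calcein retention, together with agonist-induced aggregation and clot retraction, comparing both arms with fresh platelets at matched DMSO concentrations.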